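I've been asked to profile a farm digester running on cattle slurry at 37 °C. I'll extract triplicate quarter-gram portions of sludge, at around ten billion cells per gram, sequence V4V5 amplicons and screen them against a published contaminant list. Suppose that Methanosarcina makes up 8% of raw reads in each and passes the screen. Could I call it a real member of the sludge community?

A methanogen that suits its habitat and passes a list gives me pause. A screen can't flag kinds of things that it was never built around, and these lists mostly reflect bacteria, although archaea also appear in extraction blanks. In deep rock, that can turn a laboratory contaminant into a convincing resident.

But for that to happen, native DNA must be scarce enough for stray traces to compete. Each of my tubes will start with about 2.5 billion cells. To supply 8% of the reads, background DNA would have to rival something like two hundred million cells, far beyond trace contamination.

So yes, the abundance in such rich material would support the claim. I'll run the ordinary workflow and report Methanosarcina as a member of the community.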